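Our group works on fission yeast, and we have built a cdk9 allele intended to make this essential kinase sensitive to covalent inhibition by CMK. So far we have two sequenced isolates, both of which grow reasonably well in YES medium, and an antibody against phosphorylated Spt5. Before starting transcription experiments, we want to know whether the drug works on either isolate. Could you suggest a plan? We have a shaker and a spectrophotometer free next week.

Put the drug in agar and spot dilute cells on it. That choice matters most because, in budding yeast, CMK can prevent colony formation for days even when a single dose fails to arrest the same strain in broth. Phosphorylation there begins returning within roughly one cell cycle, so hours of density readings can largely measure recovery. A plausible, unproven reason is that cells make fresh kinase as free drug dwindles, whereas agar gives sparse cells a large reservoir.

The evidence comes from only three budding yeast kinases, and other labs report mixed outcomes. Treat these doses and times as starting points to check in your species.

1. Cool molten YES agar and add 1 mL of 10 mM CMK in DMSO per liter, giving 10 µM. Make a matching batch with 0.1% DMSO.
2. Bring both isolates and their parent to equal density. Spot threefold dilutions beside one another on each medium, extending the series until colonies are separate.
3. Keep the plates at 30°C and photograph them daily until control colonies are clear, which may take three days or more.
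4. Record colony size and the last dilution that grows. Judge each isolate against itself on DMSO, because the engineering may weaken Cdk9. A responsive isolate should grow little or not at all on CMK, while the parent should look alike on both media.
5. If the difference is doubtful, or the parent suffers, titrate CMK in the agar.
6. Give log-phase cells 20 µM CMK and blot for phosphorylated Spt5 before treatment and at 15 minutes. Continue sampling through 90 minutes, or a full cell cycle if longer, to see whether the signal returns.

Schedule your transcription measurements inside the window you find. To extend it, try another dose every 20–30 minutes, handle the parent identically, and confirm by blot that phosphorylation stays low. Run a liquid growth comparison too, since some sensitized strains do arrest that way.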